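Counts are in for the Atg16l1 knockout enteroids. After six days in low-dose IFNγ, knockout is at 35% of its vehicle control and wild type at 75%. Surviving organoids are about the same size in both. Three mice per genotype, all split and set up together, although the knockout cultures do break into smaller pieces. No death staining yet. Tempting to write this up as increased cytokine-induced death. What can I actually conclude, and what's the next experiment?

You can conclude that IFNγ reduces organoid yield more in the knockout cultures, provided the difference holds across mice. Increased death is plausible for Atg16l1, but counts cannot separate it from failure to establish or grow to a countable size. Similar survivor sizes argue against general growth slowing, though survivors are a selected group.

Fragment size and passage injury are the main confounders. Smaller pieces may be more vulnerable to IFNγ whatever their genotype, and normalising to vehicle does not correct that. If you have starting images, check now whether size predicts loss within each genotype. Check when the IFNγ went in, too. Even low doses can reduce establishment straight after splitting, whereas wild-type fragments generally tolerate them after 90 minutes. Dosing at plating could therefore explain your wild-type loss and exaggerate the gap. Knockouts may need longer to recover.

Next, I'd watch for death directly in size-matched cultures.

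1. Collect the same size fraction from all six lines, for example 40 to 70 µm, and seed equal numbers in three domes per condition. Include deliberately smaller wild-type fragments to test whether size alone reproduces the effect.

2. Start the same IFNγ dose or vehicle either at plating or after two to three days of establishment. Treat both arms for about four days, since five or more can deplete stem cells even in wild type.

3. Add propidium iodide at about 1 µg/mL and image the same organoids before treatment, at 12 and 24 hours, then daily for six days. Score dye uptake in the epithelial wall followed by collapse, because luminal debris stains even in healthy organoids.

4. Fix parallel wells at 24 and 48 hours for cleaved caspase-3 and a one-hour EdU pulse. Test the genotype by treatment interaction with mouse as the replicate.

If established, size-matched knockouts die more often, your claim stands. If the difference appears only with treatment at plating, it is a vulnerability during recovery. If matching removes it and small wild-type fragments become sensitive, size is the likely explanation. Structures that persist without dye uptake or EdU labelling suggest arrest.

Once death is confirmed, try TNF blockade and the RIPK1 inhibitor Nec-1s, since Atg16l1-deficient epithelium is known to be susceptible to TNF-driven death. Until then, I'd write "Atg16l1-deficient cultures showed a greater reduction in organoid number after IFNγ exposure" and mention the fragment difference and the interval between splitting and dosing.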